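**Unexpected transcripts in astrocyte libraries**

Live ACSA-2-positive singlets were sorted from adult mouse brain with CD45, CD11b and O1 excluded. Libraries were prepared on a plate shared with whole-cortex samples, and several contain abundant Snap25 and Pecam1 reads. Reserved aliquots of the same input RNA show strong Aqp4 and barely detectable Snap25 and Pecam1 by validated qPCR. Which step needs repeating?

Most people would first check for mix-ups and remake the libraries, and that is right here. Sorting causes this pairing of neuronal and endothelial RNA when the gate admits ACSA-2-intermediate events, which pass the usual exclusions. Collecting only ACSA-2-high cells fixes that problem. However, anything introduced by the sort would also appear in the reserved RNA, which is clean. The signal therefore entered later. Verify sample identities and index assignments, then rebuild the libraries away from the cortex samples, with unique dual indexes and a water blank. Leave the gate unchanged.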